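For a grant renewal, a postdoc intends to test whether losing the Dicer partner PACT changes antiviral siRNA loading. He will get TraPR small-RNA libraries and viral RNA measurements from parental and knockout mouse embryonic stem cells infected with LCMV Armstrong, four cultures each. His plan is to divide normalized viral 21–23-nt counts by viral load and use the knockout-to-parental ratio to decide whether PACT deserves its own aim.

Summing the whole size window is where most analysts would begin. In this material, however, it includes abundant 21-nt reads starting at segment termini with a non-templated 5′ G. A change in those reads could drive his ratio or mask a change in the rest.

He should map to host and full-length viral segments with soft-clipping, counting up to three clipped bases toward length. After checking whether the reference includes the G, he should flag terminal reads carrying it, including reverse-strand records with a trailing C. Then he should recompute each culture's count, length peak and phasing with and without them, and derive both ratios.

Is the filtered ratio sure to be more accurate? No. The flagged reads may be decay products or may include authentic siRNAs, and filtering has no established advantage. The paired calculation shows only whether his claim depends on them.

If both ratios support the same conclusion, he should use the ordinary one. Otherwise, he should present both and frame the aim around resolving the difference.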